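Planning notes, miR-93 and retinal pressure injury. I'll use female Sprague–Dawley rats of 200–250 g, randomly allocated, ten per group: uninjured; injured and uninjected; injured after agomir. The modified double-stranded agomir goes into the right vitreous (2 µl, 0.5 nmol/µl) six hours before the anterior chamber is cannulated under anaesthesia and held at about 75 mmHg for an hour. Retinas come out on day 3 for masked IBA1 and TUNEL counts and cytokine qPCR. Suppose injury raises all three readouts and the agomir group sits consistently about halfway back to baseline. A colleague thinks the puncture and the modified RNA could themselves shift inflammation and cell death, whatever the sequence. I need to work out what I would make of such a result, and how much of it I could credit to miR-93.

Let's draw what separates our two injured groups: a puncture, 2 µl of fluid, a load of modified RNA and the miR-93 sequence. For the first three to explain the result, they would have to halve the injury response in microglia, cell death and cytokines together.

We can start with the needle. Ocular injury, especially a nicked lens, can induce survival factors, so some protection against cell death is possible. But six hours is a short lead for that, both groups also undergo cannulation, and a puncture tends to raise IBA1 and cytokines. It is a poor explanation for all three falling by half.

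Now we add the RNA. One nanomole in roughly 50 µl of vitreous gives around 20 µM, enough to take sequence-independent effects seriously. Duplex RNA sensing and chemical toxicity would generally add inflammation and death, masking a benefit. Some modifications dampen RNA-sensing receptors, but blocking that one route is unlikely to remove half of an ischaemic injury.

So we would read this as protection by the agomir treatment, most likely mainly through miR-93 activity, with injection effects more likely to shrink the benefit than to create it. The halfway recovery is the net effect of the treatment, however, and these three groups cannot put a number on the sequence's share. To report that share, we should add an injured group given a chemistry-matched scrambled agomir at the same dose and time. We'd expect it to sit near the uninjected injured group, and its gap from the miR-93 group is what we could credit to the sequence.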